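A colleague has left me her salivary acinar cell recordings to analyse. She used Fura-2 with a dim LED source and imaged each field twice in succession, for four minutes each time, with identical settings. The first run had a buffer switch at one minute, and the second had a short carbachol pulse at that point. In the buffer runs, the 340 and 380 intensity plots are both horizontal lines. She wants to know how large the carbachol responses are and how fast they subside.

I should subtract a constant baseline from each cell and fit the recovery directly. The buffer runs are what justify this.

With Fura-2, I always ask whether the two signals are decaying at different rates, since the ratio would then creep even in resting cells. A downward creep would trim the peaks and hurry the apparent recovery, and an upward one would inflate and prolong them. Had I seen that, I would fit D(t) = a·exp(−bt) to the field's ratio before carbachol and multiply the traces by D(0)/D(t) throughout. I would not pin that curve to the end of the movie, where calcium is often still up.

But these very cells sat through an equally long run under the same light without either signal declining. There is no sign of fading at all, and extrapolating a curve fitted to baseline noise would only add uncertainty.

That leaves five things for me to do.

1. I will align the image pairs, subtract a cell-free background from each channel and extract the 340/380 ratio for every cell.

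2. I will calculate the mean of the minute preceding carbachol, reject points outside two standard deviations, and subtract the mean of those remaining.

3. I will record the height A and time tp of each peak. A answers her question about size.

4. I will fit A·exp[−(t − tp)/τ] to what follows. For speed, I will give her τ in seconds, along with 1/τ and the initial recovery rate A/τ in ratio units per second.

5. I will review the fits and their residuals. A sustained shoulder may need a constant term, and a cell that oscillates cannot be summarised by one decay time. If a faint or barely responsive cell returns a very long τ, I will tell her that it is unreliable.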